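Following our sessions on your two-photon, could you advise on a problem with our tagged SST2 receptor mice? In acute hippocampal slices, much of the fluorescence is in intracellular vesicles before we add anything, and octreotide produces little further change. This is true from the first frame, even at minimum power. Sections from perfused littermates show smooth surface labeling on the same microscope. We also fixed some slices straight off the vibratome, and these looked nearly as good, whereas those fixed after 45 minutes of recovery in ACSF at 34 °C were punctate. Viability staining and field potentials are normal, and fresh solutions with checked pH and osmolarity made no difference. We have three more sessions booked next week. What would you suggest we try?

The likeliest cause is endogenous somatostatin, released by slicing, driving SST2 inside during the warm recovery. Your fixed samples place the change in that interval, and an already internalized pool would explain why octreotide adds little.

I would include a reversible SST2 antagonist in the cutting, recovery and holding solutions, starting with 1 µM BIM-23627 or CYN 154806. The latter can show partial agonism, so check its effect alone. Remove it only at the microscope. Wash for 20 to 30 minutes with fast perfusion, confirm a stable surface baseline, then apply 1 µM octreotide at 32 to 34 °C. A high agonist concentration can drive internalization despite some carryover, though onset and potency may be distorted, so lengthen the wash if the response is slow. Some puncta will remain, so judge each slice against its own baseline.

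Antagonist protection does not work for every receptor, so also try reducing release by cutting in ice-cold sucrose solution with 0.5 mM calcium and 7 mM magnesium, then recovering at room temperature in low calcium with 1 µM TTX. Cooling may only postpone internalization, so keep a vehicle slice through the warm imaging period.

You can sort this out before your sessions. Split one animal's slices among normal recovery, antagonist, reduced release and both, then fix them after recovery and after washout. Protection by antagonist at 34 °C implicates somatostatin or its relative cortistatin. If it fails, glutamate-driven kinase activation is the next suspect, so add 1 to 2 mM kynurenic acid.

Bring the best condition to the first session. Should none work, allow two to three hours in antagonist for recycling, or give agonist intracerebrally and perfuse at set times.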